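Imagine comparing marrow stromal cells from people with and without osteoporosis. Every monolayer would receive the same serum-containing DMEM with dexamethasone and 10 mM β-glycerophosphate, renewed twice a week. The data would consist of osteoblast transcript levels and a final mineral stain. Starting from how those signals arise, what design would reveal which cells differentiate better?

Free phosphate equals the basal amount, plus hydrolysis since feeding, minus consumption. Hydrolysis varies with donor and stage, so identical media deliver unequal, repeatedly resetting doses. Markers shift with dose, more likely in part through dissolved phosphate itself than solely through deposits or calcium loss.

Supplying 3 mM sodium phosphate, pH 7.4, removes the hydrolysis term. Stains miss composition, so assay acid-extracted calcium and phosphate colorimetrically. Molar ratios well under 1.63 favor precipitation over non-mineral phosphate as the explanation.

Labs' results vary, so verify medium phosphate and this ratio locally, then compare donors using sodium phosphate.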